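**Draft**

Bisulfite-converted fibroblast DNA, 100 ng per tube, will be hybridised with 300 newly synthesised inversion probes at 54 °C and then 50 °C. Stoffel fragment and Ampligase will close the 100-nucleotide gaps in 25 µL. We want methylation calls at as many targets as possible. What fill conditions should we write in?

**Comments**

You have a rate to choose, and beyond some point extra drive often costs useful output. Cryogenic mills can leave root powder coarser at their fastest setting, possibly because the strokes are cut short.

Your equivalent is dNTP concentration. Choosing it from Km may sacrifice correct circles to empty or chimeric ones and make sound probes look dead. For uncertain reasons, 500 nM can nearly eliminate inserts. This doesn't hold in every laboratory, so test it.

1. Start with 5–50 nM dNTPs for 16 hours at 50 °C.
2. Sequence a pilot at 5, 50 and 500 nM, at both 50 and 53 °C.
3. Among conditions with high insert fractions, adopt the one covering most targets.
4. Budget for about 150 usable targets.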